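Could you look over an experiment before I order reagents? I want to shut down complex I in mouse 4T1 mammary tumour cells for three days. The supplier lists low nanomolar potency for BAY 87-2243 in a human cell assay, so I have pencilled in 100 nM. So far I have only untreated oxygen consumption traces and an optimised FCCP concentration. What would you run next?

Run a titration reaching at least 20 µM, since 100 nM could be a hundredfold too low or worse. This compound's dose transfers poorly between models. EVP 4593 seems steadier, though evidence covers few lines.

At each dose, divide the treated FCCP rate by the vehicle FCCP rate, first subtracting the rotenone/antimycin background from both. Keep the lowest concentration giving nearly zero.

Then expose isogenic complex I knockouts for 72 hours with pyruvate and uridine. If they grow as well as with vehicle, that supports specificity, however large the dose seems.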